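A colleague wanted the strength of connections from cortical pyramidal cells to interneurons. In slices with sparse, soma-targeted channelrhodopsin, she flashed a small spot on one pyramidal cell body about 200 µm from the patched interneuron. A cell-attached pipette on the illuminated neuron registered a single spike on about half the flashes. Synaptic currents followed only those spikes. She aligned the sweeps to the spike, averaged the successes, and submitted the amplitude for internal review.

A hasty verdict would call her amplitude two or three times too small because she used threshold illumination. That would be a mistake.

The concern belongs to experiments in which a brief, dim pulse lands on the presynaptic terminal itself. There, sluggish depolarization may limit calcium entry and yield late, miniature-sized currents, so amplitude should be read where it has plateaued with increasing energy. Support for that effect is narrow and findings differ between labs, so anyone illuminating boutons should check their own recruitment curves.

Her light fell on a cell body, well away from the recorded cell. However slowly the soma reached threshold, the axon carried a complete action potential to unlit terminals. Dim light determined whether and when the neuron fired, and her second pipette recorded both.

The ordinary analysis therefore stands. She should report the mean of the successes as success amplitude, measure latency from the spike, and calculate synaptic failure rate using only trials that contained a spike. No rescaling or repeat at higher power is needed.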